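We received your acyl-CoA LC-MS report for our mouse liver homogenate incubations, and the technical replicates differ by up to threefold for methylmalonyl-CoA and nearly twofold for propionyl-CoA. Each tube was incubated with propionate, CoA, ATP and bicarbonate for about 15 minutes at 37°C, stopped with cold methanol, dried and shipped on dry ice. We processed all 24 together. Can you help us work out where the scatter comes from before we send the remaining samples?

My best bet is uneven reaction timing or quenching, with hydrolysis during drying close behind. Methylmalonyl-CoA scatters more because it takes two enzymatic steps to make and is also consumed rapidly.

1. Timing and quenching. Starting and stopping 24 tubes takes minutes, and methanol may leave some enzymes active. Stagger starts and stops by 20 seconds, and quench with ice-cold sulfosalicylic acid at 2.5% final.
2. Drying losses. Thioesters hydrolyze in warm, unacidified extracts, and tubes dry unevenly. Spin the acid extract cold, freeze the supernatant and ship it undried on dry ice.
3. Uneven homogenate. Mitochondria settle, so mix before each aliquot, and use one master mix with fresh bicarbonate.
4. Measurement at our end. Reconstitution, ion suppression or autosampler decay could contribute. Add labeled acetyl-CoA or propionyl-CoA with the quench to track recovery.

First, plot both analytes against processing order and injection order. A trend with the former suggests timing or settling, and with the latter, our run. Ask us to reinject a discordant pair too, since a persistent difference places the problem before injection.

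Then send a pilot of six separate incubations plus six aliquots of one quenched pool. If only the incubations scatter, the reaction needs tightening, so try five minutes with less protein. Hold the remaining samples at −80°C until replicates agree within about 15%.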